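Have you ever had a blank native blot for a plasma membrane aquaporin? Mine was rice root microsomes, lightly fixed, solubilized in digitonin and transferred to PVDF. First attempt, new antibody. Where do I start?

I don't have bench experience of my own, but I would start by testing the antibody on an SDS blot. Run 10–20 µg of unfixed and fixed microsomes, plus equivalent amounts of digitonin supernatant and pellet. Warm them at 37°C for 30 minutes with 100 mM DTT, since boiling aggregates aquaporins. Expect a band near 28–30 kDa and often a dimer.

1. If everything is blank, suspect the antibody or detection. Confirm that it recognizes your rice isoform, try 1:500–1:1,000 overnight, and test the secondary. An H+-ATPase antibody will confirm that plasma membrane is present.
2. If only unfixed material reacts, fixation is masking the epitope. Reduce or omit it, as aquaporin tetramers usually survive mild detergents.
3. If the signal stays in the pellet, digitonin is extracting poorly. Try 1% dodecyl maltoside for 30 minutes on ice.
4. If the supernatant reacts, the problem is native transfer or epitope access. Soak the gel in transfer buffer with 0.1% SDS for 15 minutes before blotting. After blue native runs, rinse the PVDF in methanol before blocking, because Coomassie interferes with detection.

If you still have the blot, destain and reprobe it, as that costs no sample. Should native detection keep failing, run a lane into a second SDS dimension and blot that.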